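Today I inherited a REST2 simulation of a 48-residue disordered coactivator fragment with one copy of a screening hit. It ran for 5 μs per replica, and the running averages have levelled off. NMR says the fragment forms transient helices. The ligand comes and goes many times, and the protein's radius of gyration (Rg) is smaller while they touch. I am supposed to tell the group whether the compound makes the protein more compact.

Smaller than what? My only reference is the unbound frames, and those can be about 1 Å more expanded than the protein simulated alone, even when a run looks converged. That could be my whole effect. Perhaps the ligand captures compact conformations and leaves extended ones behind, though that explanation is unproven.

So I need a ligand-free (apo) run with the same force field, box and temperature ladder, and similar length. Until then, the compound's effect is undetermined.

In the unscaled replica, I'll call frames bound when any protein and ligand heavy atoms lie within 6 Å. I'll report ΔRg = Rg(bound) − Rg(apo), adding blocking errors in quadrature. I'll also check unbound against apo. If that mismatch rivals my original gap, the gap is no evidence of compaction.

An unchanged mean could still hide a population shift. I'll calculate Sα, a smooth count of helical six-residue windows, and map −RT ln P(Rg, Sα) for apo and bound. Then I'll compare their compact helical populations, moving both cutoffs to see whether any difference survives.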